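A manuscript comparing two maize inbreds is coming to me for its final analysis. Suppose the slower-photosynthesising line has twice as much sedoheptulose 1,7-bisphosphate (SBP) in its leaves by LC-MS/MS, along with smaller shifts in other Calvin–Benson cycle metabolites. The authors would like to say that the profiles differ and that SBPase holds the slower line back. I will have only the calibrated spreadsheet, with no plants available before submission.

I see two claims here, and the spreadsheet can settle only one.

For the overall difference, I can rerun the comparison after dropping SBP and every ratio containing it. If the inbreds separate both ways, I am happy to say so. Totals are reasonable for the other intermediates.

The enzyme claim leans entirely on SBP being part of the running cycle. Yet in maize leaves much of that signal can stay unlabelled during ¹³CO₂ feeding, for reasons nobody has established. Twice the total therefore need not mean twice the active pool. Dividing by chlorophyll or sedoheptulose 7-phosphate will not remove the unlabelled portion, and I have no grounds for thinking it is equal in the two lines.

To find out, we would have to grow both again, supply ¹³CO₂ to about three leaves of each, and check at 30 and 60 minutes whether SBP labels like its neighbours. A factor borrowed from other maize would not do.

I will keep the profile claim if it passes, and describe the SBPase explanation as unvalidated.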